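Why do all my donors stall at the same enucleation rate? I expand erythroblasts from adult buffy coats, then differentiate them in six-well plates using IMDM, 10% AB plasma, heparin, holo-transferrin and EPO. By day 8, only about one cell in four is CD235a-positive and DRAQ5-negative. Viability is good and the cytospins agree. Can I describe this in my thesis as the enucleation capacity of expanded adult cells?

That description could understate their day 8 capacity by about half. Your donors may agree because they all share the same limitation, IMDM. Its nutrient and salt levels are unlike blood's, even with your plasma added. Human plasma-like medium (HPLM) can bring enucleation above half and increase cell numbers too.

Divide cells from three or more donors between the two bases at equal density. Give each 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL EPO. With serum, you need neither heparin nor insulin. Feed on days 3 and 6, then repeat your staining on day 8. Compare reticulocytes per input cell, calculated as viable count × enucleated fraction ÷ cells seeded, excluding free nuclei below roughly 7 µm.

The check matters because the evidence for this advantage comes from a single laboratory, and some longer IMDM protocols enucleate well. If you cannot run it before submitting, write "in IMDM on day 8" beside your rate and name the basal medium as a likely constraint.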